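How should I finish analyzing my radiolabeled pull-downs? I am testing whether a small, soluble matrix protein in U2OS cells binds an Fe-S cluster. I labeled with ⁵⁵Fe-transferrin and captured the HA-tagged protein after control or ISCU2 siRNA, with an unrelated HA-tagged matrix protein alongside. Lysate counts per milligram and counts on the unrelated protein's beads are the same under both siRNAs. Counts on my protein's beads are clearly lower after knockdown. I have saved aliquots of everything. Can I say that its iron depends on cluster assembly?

Yes, provided the blots hold up. The standard reading fits your data.

ISCU2 knockdown becomes misleading when cells respond as if starved of iron, take up more, and accumulate it in their mitochondria. That iron, probably aggregated, can contaminate the resin and keep counts flat or raise them even though a real cluster is gone. This is chiefly a concern with large complexes, for which you would deplete the ligating subunits instead.

Your lysate iron and control-bead counts did not change, so that contamination is not affecting your comparison. You can proceed as usual.

1. Blot the saved lysates to confirm that ISCU2 was depleted.
2. Subtract the scintillation blank from each reading, then divide bead counts by the milligrams of protein loaded onto those beads.
3. Confirm that your protein clearly exceeds the unrelated bait under control siRNA. The difference between them is your specific signal.
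4. Calculate the fraction remaining as (bait − background after knockdown) ÷ (bait − background with control siRNA), using the normalized values. Subtraction is reasonable here because the background is stable.
5. Blot the captured material for HA. Some proteins are degraded when they lack their cluster, and recovering less protein would also lower the counts. If recovery differs, report specific counts relative to recovered bait as well.
6. Repeat with independent cultures and show each replicate. Results with core-factor knockdown are mixed across labs, so keep checking lysate iron and control beads in every run, particularly if you lengthen the depletion.

If the counts fall by more than bait recovery explains, you can report ISCU2-dependent iron binding, which is consistent with an Fe-S cluster. To test candidate ligands, compare wild-type and cysteine-substituted versions after confirming that both are expressed. To say which type of cluster it is, you will need spectroscopy or a structure.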